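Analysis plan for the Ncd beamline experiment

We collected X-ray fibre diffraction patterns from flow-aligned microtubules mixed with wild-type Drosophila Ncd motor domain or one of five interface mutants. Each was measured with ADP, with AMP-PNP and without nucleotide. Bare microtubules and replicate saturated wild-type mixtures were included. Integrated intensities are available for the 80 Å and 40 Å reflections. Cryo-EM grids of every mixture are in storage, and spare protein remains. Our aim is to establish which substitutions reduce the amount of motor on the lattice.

Coverage will be assigned from motor density in images, with biochemical confirmation. Diffraction alone cannot assign it, because X-rays, like electrons, give a strong reflection only from regularly placed heads. For occupancy f and root-mean-square axial displacement σ, the 80 Å intensity is roughly proportional to f² × exp(−4π²σ²/80²). A fourfold drop could mean that half the heads have left, or that all remain and move by 15 Å. A ratio to the 40 Å reflection retains this ambiguity.

Imaging will cover the stored sample and control grids under common settings. We will note shaggy filaments and record the proportion excluded for damage. All remaining segments will enter aligned real-space sums, whatever their apparent decoration.

The primary outcome will be C = (M − M_bare)/(M_saturated − M_bare). To obtain M, we will average each sum axially, normalize it to the tubulin wall within matched protofilament and defocus groups, and integrate an outer band that accommodates displaced heads. Neither peak height nor periodic contrast will be used, as motion lowers both.

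The threshold for reduced coverage will be derived from the spread of the saturated replicates. Intervals will be bootstrapped with the micrograph as the unit.

Order will be assessed separately, by comparing the X-ray reflection and summed image power spectra with their controls. Mixtures with high density will count as well covered, and will be classed as ordered if the reflection is strong or disordered if it is weak. A binding defect will be considered only where density is low, including in ADP.

Co-sedimentation will be performed for every disagreement and borderline defect, in the original buffer and nucleotide. Motor that pellets without microtubules will be subtracted.

C is a provisional measure with little experimental backing, and it may overlook the most mobile heads. We will test it against co-sedimentation of the controls before interpreting the mutants.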